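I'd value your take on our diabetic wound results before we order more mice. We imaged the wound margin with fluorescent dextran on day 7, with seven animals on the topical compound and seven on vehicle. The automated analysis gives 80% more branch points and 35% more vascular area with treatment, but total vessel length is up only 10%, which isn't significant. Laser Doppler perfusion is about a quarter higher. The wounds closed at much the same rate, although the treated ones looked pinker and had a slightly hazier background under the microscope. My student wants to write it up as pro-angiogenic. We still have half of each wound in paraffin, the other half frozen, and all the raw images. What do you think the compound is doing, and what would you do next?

My best bet is vasodilation with some leakage. Wider vessels explain the area, pinkness and perfusion with little extra length, while haze suggests escaping dextran. Both can create false branch points, so I wouldn't claim angiogenesis yet. Software trained on other image types, in particular, can trace one wide vessel as a mesh, adding many junctions but little length.

Before ordering mice, inspect the skeleton overlays in both groups, zooming in on the widest vessels for loops within the lumen and forks marked more than once. Count branches blind, and measure diameters and extravascular fluorescence at matched times after injection.

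Stain the paraffin halves for CD31 and for ERG with Ki67. More vessels and proliferating endothelium would support angiogenesis, whereas larger lumens alone indicate dilation. Check H&E for oedema and inflammation, since irritation could explain this too, and use the frozen halves for VEGF and myeloperoxidase.

If that supports dilation, image a few mice before and 30 minutes after dosing. A branch increase that fast cannot be new growth.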